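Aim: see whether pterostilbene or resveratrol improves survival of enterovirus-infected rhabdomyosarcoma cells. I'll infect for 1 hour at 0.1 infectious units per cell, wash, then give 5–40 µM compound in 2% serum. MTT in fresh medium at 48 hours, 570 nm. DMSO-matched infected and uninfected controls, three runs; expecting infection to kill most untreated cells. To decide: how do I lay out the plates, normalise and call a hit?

Either stilbene could slow growth or kill cells towards 40 µM, but that would lower the MTT signal, while a hit must raise it above a mostly dead control. Toxicity could hide protection at the top dose, but it is unlikely to create apparent rescue. Even protection arising from slowed host metabolism would count as improved survival, which is my question. Uninfected wells at each dose will show where the useful range ends.

I will seed 96-well plates evenly and fill the perimeter with PBS. Each compound gets its own plate, with 5, 10, 20 and 40 µM in triplicate on both infected and mock-infected cells. Each plate also gets six infected vehicle wells, six uninfected vehicle wells and cell-free blanks, all with the same DMSO, washes and 2% serum.

After blank subtraction, percent protection is 100 × (infected treated − infected vehicle) / (uninfected vehicle − infected vehicle), calculated within each plate. Separately, I will express uninfected treated wells as a percentage of uninfected vehicle. Replicate wells are averaged, so n is three runs, and a plate passes if infection removes most of the signal with well-separated controls.

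I will call a hit when a compound gives at least 50% protection in all three runs, with protection rising over the tolerated doses, at a concentration that leaves uninfected cells at 80% or more of control. That compound improves survival of infected cells.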